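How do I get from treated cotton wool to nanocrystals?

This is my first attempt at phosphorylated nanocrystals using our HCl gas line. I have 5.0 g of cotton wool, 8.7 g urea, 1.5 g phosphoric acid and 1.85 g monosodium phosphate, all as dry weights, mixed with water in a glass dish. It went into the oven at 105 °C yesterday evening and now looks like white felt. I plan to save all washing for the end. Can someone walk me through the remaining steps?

The usual move is to take the dish out as soon as the contents are dry, but drying finishes long before curing does. You probably still have over half your urea. In that condition, the felt will go black practically the moment HCl reaches it, even at room temperature, and you cannot wash the color out. Urea or something it breaks down into seems to be responsible, although the mechanism is unknown.

Your proportions are fine, so carry on like this.

1. Write down your starting dry solids, which come to 17.05 g.

2. Leave the dish at 105 °C with ventilation, and budget about 72 hours in all.

3. Weigh it morning and evening, subtract the dish and plot the result divided by 17.05. This is the step that decides success. Wait through both the steady drop and the slower loss of labile products that follows. The curve should settle a little above 1 − 8.7/17.05, or 0.49, which means somewhat over 8.35 g.

4. Stop when it is almost flat. The timing comes from just one recipe, so trust your curve over the clock. A light tan surface is normal, but endless heating drives off ammonia and browns the cotton further.

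5. Blend it and let it pick up around 6% moisture from the air.

6. Try a tuft in the gas, since there is no established safe residue level. If it blackens, return the rest to the oven.

7. Run the batch at about 1.1 bar HCl for four hours. Any tan should deepen only slightly. Phosphate consumes acid, so allow for retention of 0.17–0.30 g HCl per gram of cellulose.

8. Purge the vessel, suspend the solid and bring it to pH 6.5. If you plan to titrate, exchange the ammonium using 1 M HCl.

9. Wash until conductivity is under 50 µS/cm, then microfluidize. Back up any titration with elemental phosphorus analysis, as highly charged crystals give fuzzy endpoints.

Washing before the gas step ought to prevent blackening too, but that route is untested, so try it on a small portion first.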